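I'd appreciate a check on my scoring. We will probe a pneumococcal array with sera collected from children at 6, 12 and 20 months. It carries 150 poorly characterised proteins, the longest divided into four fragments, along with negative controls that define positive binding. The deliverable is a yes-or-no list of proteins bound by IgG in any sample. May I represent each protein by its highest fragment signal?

Yes, use the highest signal. That score causes trouble when the aim is to follow change with age, because a constantly bright fragment can conceal movement in the rest. Your list asks only whether a protein is ever recognised, and one specifically bound fragment settles that, whether or not its signal changes.

For each serum, take the maximum normalised signal across the protein's fragments and apply your control-based criterion for positivity. Put the protein on the list if it passes in any sample.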